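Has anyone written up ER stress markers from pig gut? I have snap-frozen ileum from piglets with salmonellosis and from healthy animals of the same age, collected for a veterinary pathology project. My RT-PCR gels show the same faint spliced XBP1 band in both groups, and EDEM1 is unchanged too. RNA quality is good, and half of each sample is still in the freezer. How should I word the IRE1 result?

Writing "IRE1 was inactive" could mislabel a sensor that is busy signalling. Your band requires both cutting by IRE1 and joining by RTCB. Salmonella-infected cells can lose RTCB and show no extra splicing even as phosphorylated IRE1 activates JNK. EDEM1 depends on spliced XBP1, so it adds no independent evidence. For now, write "splicing was not increased, and IRE1 status is undetermined."

Then homogenise the remaining tissue with phosphatase inhibitors. Blot phospho-IRE1 (Ser724), total IRE1, RTCB and phospho/total JNK, validating the IRE1 band by knockdown in pig cells. Divide each animal's phospho/total IRE1 by the mean control ratio. A consistent increase beyond variation between animals supports activation, which you should report separately from splicing. JNK alone won't settle it, since it has other activators.

Your tissue may have missed the early signal, and it mixes infected cells with bystanders. Evidence for the mismatch also comes mainly from HeLa cells, other groups' findings are mixed, and RTCB's causal role is unconfirmed. Test it in porcine epithelial cultures at 1, 4, 8 and 24 hours, with matched mocks and IRE1 knockdown.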